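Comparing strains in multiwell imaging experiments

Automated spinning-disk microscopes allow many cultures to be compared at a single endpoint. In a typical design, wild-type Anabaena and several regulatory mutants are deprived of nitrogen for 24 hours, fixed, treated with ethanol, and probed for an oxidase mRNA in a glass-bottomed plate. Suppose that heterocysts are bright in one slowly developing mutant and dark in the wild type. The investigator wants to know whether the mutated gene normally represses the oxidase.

One endpoint cannot answer this question, because the strains may occupy different phases of detectability. Heterocysts generally accept labeling while developing, can lose it at about one day, and can regain it by about two. A slow mutant may still be in the first phase when the wild type has reached the second. Later, their ranking could reverse without any difference in regulation. Changing the microscope does not help, since the likely cause is a new envelope that excludes probes until it ages.

Begin by replacing the endpoint with a series for every strain. Fix plates at 12, 18, 24, 36 and 48 hours, adding later plates for slow developers. Never drop a strain because one plate is blank. These times derive from a single strain and protocol, and the onset of recovery is unknown, so treat the first run as a pilot.

Prepare all plates alike. After formaldehyde, give three consecutive incubations in 70% ethanol: one hour at room temperature, 3–5 hours at 4°C, and one hour at room temperature. Hybridize with 40–48 TAMRA-labeled 20-nucleotide probes. Acquire brightfield images, and use 561 nm excitation with filters near 565–580 nm for probe and 660–700 nm for pigment.

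Next, classify cells without using the probe channel or the harvest time. Low pigment identifies differentiating cells, and a thick envelope distinguishes the mature ones. Software that calls every labeled cell a proheterocyst will conceal recovery. Set thresholds from unprobed wells matched for strain and stage, then plot the labeled fraction of each class over time.

Include ribosomal RNA probe wells to reveal inaccessible stages, and a strain lacking the target region to establish specificity. Compare genotypes only at matching stages where both admit probes.

Finally, confirm any remaining difference with an independent RNA measurement. Heterocyst intensities are semiquantitative, and late labeled cells may be an aging subset. Repression becomes a reasonable interpretation only if the difference survives these checks.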